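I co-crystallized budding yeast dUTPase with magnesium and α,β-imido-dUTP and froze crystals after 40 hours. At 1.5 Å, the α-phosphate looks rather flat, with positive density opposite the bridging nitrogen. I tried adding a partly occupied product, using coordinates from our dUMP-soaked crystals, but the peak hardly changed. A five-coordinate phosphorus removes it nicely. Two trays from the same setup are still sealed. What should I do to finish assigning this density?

Let those sealed trays react to completion, and take your product model from them. In-line attack leaves the new oxygen opposite the broken bond, and dUMP formed in place can hold that pose even without ordered magnesium or leaving group. Soaked dUMP can relax away from it, so your failed fit has not excluded a mixture.

Do not top up the analogue. Assay drops for a first-order rate constant k, and harvest at several times around and beyond 3/k. Accept crystals whose omit maps show a well-defined monophosphate with no β- or γ-phosphate. Build it from a ligand-free start in several crystals, then check whether it or the soaked ligand places an oxygen in your peak. That comparison matters because the precedent is a single enzyme, and your product might relax or leave.

Refine substrate at q and aged product at 1 − q, both tetrahedral, estimating q from the leaving group. Weak leaving-group density, inflated B-factors there at full occupancy, and fading attacking water favour a mixture. Overlapping opposite tetrahedra would also explain the flatness.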